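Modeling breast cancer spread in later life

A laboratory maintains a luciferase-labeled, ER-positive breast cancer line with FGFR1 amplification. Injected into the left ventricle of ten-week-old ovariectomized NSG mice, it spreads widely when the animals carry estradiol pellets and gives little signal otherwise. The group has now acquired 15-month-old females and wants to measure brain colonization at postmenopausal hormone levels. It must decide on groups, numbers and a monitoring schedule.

The old mice should be expected to develop substantial disease throughout the body, as well as in the brain, without any pellet. Forecasting from the young animals can badly underestimate this, because a line's need for estradiol depends on its host. Aged mice can support outgrowth even after their ovaries are removed.

First, separate age from hormone status with four groups: young ovariectomized, young ovariectomized plus estradiol, aged intact and aged ovariectomized. Neither aged group receives estradiol.

Second, and most important, prepare for extracranial metastases in most or all aged animals. Quantify head and body separately, and define humane endpoints for systemic burden. Reserve several months, since brain disease advances more slowly than in young supplemented mice, and body tumors may force euthanasia first.

Third, inject N = k/(s × p) mice per group, where k is the number of affected survivors wanted, s is survival and p is incidence among survivors of matching age. About a third may die of age-related causes. Assuming s = 0.65 and p = 0.8, ten affected survivors require 20 mice on average, or 25 for 90% assurance. Refine both values in a pilot, and test the tolerability of any drug there.

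Fourth, repeat mechanistic tests in each host. FGFR1 can seem to matter only in the brain of a young supplemented mouse yet also support body disease in an old one.

Finally, require signals to rise over time above the background of a tumor-free mouse. Count parenchymal lesions blind in spaced brain sections, and examine organs ex vivo to locate the body signal.

These expectations rest on limited evidence, and a poorly brain-metastatic line without the amplification may form no brain lesions, so pilot every line. Why age permits extracranial growth is unknown. Estrogen is also made outside the ovaries, so such growth does not prove complete estrogen independence.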